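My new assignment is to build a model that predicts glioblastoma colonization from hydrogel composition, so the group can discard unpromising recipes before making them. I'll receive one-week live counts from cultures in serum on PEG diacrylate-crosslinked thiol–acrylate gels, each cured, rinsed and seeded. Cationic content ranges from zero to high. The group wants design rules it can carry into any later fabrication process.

Every training gel will only have been rinsed, so my model would learn that charge is essential. Yet water dialysis for several days, then an hour in 70% ethanol, multiplies one-week live counts on neutral gels by about ten, tying them with highly charged ones. That is unexplained, and established for one line and gel family, so I must check ours. I'll request every formulation, neutral included, prepared both ways, then washed, equilibrated and seeded together. If neutral gels catch up, I'll train on treated gels and keep uncharged recipes in play.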